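Seeing a partly digested protein complex sediment at its normal position, a hasty reader assumes that it is whole. But a fragment carrying much of a binding-site label may remain near the top of the gradient, possibly freed by detergent. Examining just the peak understates that region.

Likewise, defatting a tissue extract with hexane appears to leave the other lipids in the methanol beneath. Ceramides, however, partly enter the hexane and are underestimated. In both procedures, the portion nobody examines is rich in one thing being measured.

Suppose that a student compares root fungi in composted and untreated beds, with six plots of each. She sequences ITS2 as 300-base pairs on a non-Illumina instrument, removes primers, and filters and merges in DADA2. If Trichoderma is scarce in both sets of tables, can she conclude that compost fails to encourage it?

Her tables also omit a fraction, and will mislead if membership of that fraction depends on species.

| Role | Complex | Extract | Roots |
|---|---|---|---|
| Kept | Main peak | Methanol | Merged pairs |
| Ignored | Upper fractions | Hexane | Rejected pairs |
| At risk | Shed fragment | Ceramides | Taxa with poor reads |

A real bloom could lie among the rejects, making effective compost look useless. On Illumina instruments, Trichoderma ITS2 reads can degrade sharply in the middle, and standard DADA2 processing can eliminate the genus however abundant it is. Sliding-window trimming recovers it. Whether her instrument shares the fault is unknown, so her conclusion must await a check.

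No new extraction is needed, because the raw files preserve the lost fraction. She should look for mid-read drops and heavy losses plot by plot, then rerun all samples with Trimmomatic SLIDINGWINDOW:5:20 before filtering. If bad tails were hiding Trichoderma, its counts should rise, and she should compare the beds using the trimmed data.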